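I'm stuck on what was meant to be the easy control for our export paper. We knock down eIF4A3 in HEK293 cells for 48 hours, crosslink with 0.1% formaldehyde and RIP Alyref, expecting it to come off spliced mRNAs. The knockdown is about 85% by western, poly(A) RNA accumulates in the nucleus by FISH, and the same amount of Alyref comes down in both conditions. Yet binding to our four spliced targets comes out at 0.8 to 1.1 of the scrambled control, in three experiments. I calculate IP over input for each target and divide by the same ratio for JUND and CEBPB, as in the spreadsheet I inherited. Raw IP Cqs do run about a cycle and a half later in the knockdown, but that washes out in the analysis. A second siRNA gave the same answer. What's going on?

Your normalization is probably cancelling a real effect. JUND and CEBPB are intronless, but eIF4A3 can bind intronless mRNAs weakly and help load Alyref onto them, so your knockdown may take Alyref off the references too. If their recovery falls along with your targets, the ratio stays near one. A delay of 1.5 cycles means about 35% as much RNA, provided the inputs haven't shifted.

Intronless binding varies with transcript and protocol and is sometimes negligible, so check yours. Recalculate all three experiments as percent input, with each of the six transcripts separate and IgG alongside. If inputs are steady and everything drops while staying above IgG, that fits reduced Alyref loading on both classes, though retained nuclear RNA could also be competing for it. If target inputs are also 1.5 cycles later, you have lower abundance with unchanged binding. If JUND and CEBPB sit at IgG levels in both conditions, you have been dividing by background.

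A general drop could also reflect poorer RNA recovery, so next time add equal amounts of a foreign spike-in RNA to every eluate and input before extraction. Fix matched cell numbers side by side, and use nuclear extracts, since the export block changes how much RNA is available to Alyref.

Report spike-corrected percent input, with each amplicon's IgG as background and JUND and CEBPB as test transcripts. Only claim a splicing-specific loss if they hold up, though a loss from both classes can still be eIF4A3 dependent. For independent confirmation, UV crosslink, capture poly(A) RNA on oligo(dT) and blot for Alyref.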